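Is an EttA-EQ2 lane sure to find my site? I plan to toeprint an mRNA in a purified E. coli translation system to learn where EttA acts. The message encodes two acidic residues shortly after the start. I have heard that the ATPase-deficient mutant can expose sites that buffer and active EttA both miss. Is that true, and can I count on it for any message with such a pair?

Yes, it is true: in purified E. coli reactions, EQ2 reveals an aceB site that both other treatments miss. It is no guarantee for every message, since some early acidic pairs confer little or no EttA dependence. Confirm first that your reporter's output responds to the factor.

Then run buffer, 5 µM active EttA and 5 µM EQ2. The mutant also traps initiating ribosomes, so mark the start with retapamulin. Repeat all three treatments with both acidic residues changed to Asn or Gln, and accept only a band that this change removes.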